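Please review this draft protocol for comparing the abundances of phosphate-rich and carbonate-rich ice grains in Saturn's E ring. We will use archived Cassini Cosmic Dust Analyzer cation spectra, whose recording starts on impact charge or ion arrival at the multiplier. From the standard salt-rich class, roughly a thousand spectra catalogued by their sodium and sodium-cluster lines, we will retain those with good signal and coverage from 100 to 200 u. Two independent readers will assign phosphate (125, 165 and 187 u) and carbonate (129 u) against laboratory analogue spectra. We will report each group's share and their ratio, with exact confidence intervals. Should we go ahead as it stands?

I need a grain's chance of reaching the final sample to be roughly independent of whether it is phosphate-rich or carbonate-rich. The assignments worry me little. The 125 and 129 u peaks are close at this instrument's resolution, but 165 and 187 u corroborate phosphate, and there are analogues and two readers. Requiring the whole window gives both salts a chance to appear, and exact intervals handle small counts.

What about getting into the catalogue? The salt-rich class serves to distinguish salty ice from nearly pure ice by a familiar sodium pattern. Using it as a census requires both kinds of grain to leave that pattern in the record. When impact charge starts the recording, the light ions are captured. When ion arrival starts it, anything earlier is lost, and the triggering peak can be lost or clipped too. In a very salty grain, that peak could well be sodium. The resulting spectrum would lack a defining line and have a shifted time origin, so its clusters could be misplaced as well. It might sit in another class, or unclassified, despite containing excellent phosphate or carbonate peaks.

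Would those losses cancel in the ratio? Only if both groups trigger alike. Charge yield and sodium signal depend on composition, size and impact speed, so I can't assume that. Nor does the coverage cut help, since it acts only on spectra already admitted. I don't know how many were missed, but if phosphate grains number only a handful, a few more would move the ratio substantially, and the intervals would reveal nothing of that bias.

As drafted, the protocol risks measuring the catalogue's selection along with the ring's composition, so I would change the sampling before going ahead. I would search spectra outside the salt-rich class from the same observing periods, recalibrating for a sodium-triggered start and identifying grains by their heavy clusters, then report the shares and ratio by trigger mode as well as pooled.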